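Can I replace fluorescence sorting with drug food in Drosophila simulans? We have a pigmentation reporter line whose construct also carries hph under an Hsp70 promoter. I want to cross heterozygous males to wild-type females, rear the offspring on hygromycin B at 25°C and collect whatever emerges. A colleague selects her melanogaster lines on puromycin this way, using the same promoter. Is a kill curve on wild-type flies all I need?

**Best answer:** You also need to measure carrier survival, and you should plan on heat shocks. Leaky Hsp70 expression can provide enough puromycin resistance yet too little hygromycin resistance. A dose that clears wild type could therefore kill your reporter flies, while a gentler dose lets non-carriers through.

Give vials 30 minutes in a 37°C bath, three-quarters submerged, starting 24 hours after adding parents. Repeat on days 3, 5 and 7, keeping them at 25°C in between, then remove the parents.

Run both your cross and wild-type simulans through a dose series that includes vehicle, with and without heat, at four vials per condition. Divide adults on drug by adults on vehicle under matching heat treatment. Take the lowest dose that leaves no wild type while your cross stays near 50%, and confirm the survivors by PCR.

The hygromycin evidence rests on one cassette at one melanogaster site. Your vehicle vials will show whether simulans tolerates the heat, and your unheated drug vials will show whether this insertion needs it.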